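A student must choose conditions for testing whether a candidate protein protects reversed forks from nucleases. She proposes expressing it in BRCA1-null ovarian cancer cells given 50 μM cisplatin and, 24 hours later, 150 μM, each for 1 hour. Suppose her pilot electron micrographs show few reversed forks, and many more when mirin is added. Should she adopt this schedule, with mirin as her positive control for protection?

**1. How do these counts arise, and what can they establish?**

Replication intermediates are extracted and imaged, and those with a fourth arm are scored as reversed. The count is a snapshot that depends on both how many form and how many survive. On her schedule, mirin raises it even though DNA fibers show no degradation without the inhibitor. Mirin also more than halves the share of forks with detectable gaps. A protein that copied mirin's effect on reversal would therefore not have been shown to protect anything.

**2. What should she measure first?**

She needs fibers with and without mirin, from cells given both doses. She can label with 20 μM IdU for 20 minutes, follow with 200 μM CldU during the hour of 150 μM cisplatin, and measure IdU tracts on at least 150–200 two-color fibers per condition against an unchallenged reference. Mirin exposure should match the microscopy, for example 50 μM for 4 hours, ending with the cisplatin hour. She should also score her micrographs for single-stranded gaps along the daughter arms, excluding the junction.

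If tracts are intact and she wants to understand the rescue, the first thing to try is scoring reversal in identically treated BRCA-proficient cells, with and without mirin, plus a control lacking the pre-dose. Low reversal that rises would show that mirin can raise the count even where fork protection works. High, unchanged reversal would be inconclusive.

**3. Which schedule should she use for the candidate?**

A protection assay needs measurable degradation to prevent. A single 150 μM dose shortens tracts in these cells by roughly 30%, and mirin rescues both tracts and reversed forks. Unless her two-dose fibers show shortening that mirin prevents, she should record the pilot as mirin-sensitive reversal and test her protein after a single dose.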